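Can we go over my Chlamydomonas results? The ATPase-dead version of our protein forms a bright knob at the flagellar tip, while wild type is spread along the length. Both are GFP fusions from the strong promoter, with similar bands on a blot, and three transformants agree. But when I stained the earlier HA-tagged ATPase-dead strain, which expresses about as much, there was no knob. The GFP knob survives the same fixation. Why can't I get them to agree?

My best bet is that GFP is helping to create the knob. Many GFP variants dimerize weakly, which matters when a protein becomes concentrated. If the ATPase-dead protein lingers at the tip or stays bound to its partners, GFP could turn a slight enrichment into a large clump, while wild type never reaches that threshold, even with the same tag and similar bands on a blot. That mechanism is unproven, but you can test the tag directly. Three transformants rule out an insertion-site effect, but they all share the tag.

The other serious possibility is that the HA strain has a knob that your antibody misses. GFP surviving fixation shows that the structure is preserved, but not that antibodies can get into it. Less likely, the strains differ in background, particularly in whether they retain the endogenous protein, or in how much fusion enters the flagella. Check the genotypes and blot isolated flagella, since whole-cell levels can hide that difference.

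First, stain the GFP mutant with anti-GFP using your HA protocol and a far-red secondary. If the green knob is unstained or has only a thin shell, access is the problem. Try methanol at −20 °C for 5 to 10 minutes, or a brief extraction in 0.5% NP-40 before fixing, then repeat the HA staining. If the knob stains well, a tag effect becomes more likely, although HA itself could still be masked. Also compare live cells of both strains by DIC, because a swollen tip in the HA strain would be evidence independent of antibodies.

The decisive test is to rebuild both wild type and mutant with an unrelated monomeric tag such as mNeonGreen, keeping the promoter, linker and position unchanged and choosing transformants with matched expression. Compare all four fusions by (tip − background)/(shaft − background), using mean intensities, where a value near one means no enrichment. If the knob disappears, agreeing with HA, treat it as a likely GFP artifact. If your GFP isn't already monomeric, A206K tests dimerization specifically. If the knob persists, try the tag at the other end, since bulk alone can obstruct turnaround at the tip. The fallback is expression from the native promoter, ideally in a null, checking that the tagged wild type rescues.

Until then, I wouldn't attribute the knob to loss of ATPase activity alone.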